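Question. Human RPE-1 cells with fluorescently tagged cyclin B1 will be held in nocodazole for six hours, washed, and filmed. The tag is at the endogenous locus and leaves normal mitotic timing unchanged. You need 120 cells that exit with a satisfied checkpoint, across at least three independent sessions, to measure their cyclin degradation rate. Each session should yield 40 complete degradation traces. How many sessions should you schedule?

Model answer. An artefact of tagging is the familiar objection, but this endogenous reporter leaves mitotic timing normal.

Dividing 120 by 40, however, assumes that every cell that proceeds has met the condition for proceeding. During a gradual recovery, inhibition may become too slight to hold before recovery is complete. Cyclin loss reports APC/C activity, so any cells that escaped with an unattached kinetochore would be counted too. Three sessions would then supply too few suitable cells, and the rate would describe a mixture.

This happens in budding yeast washed after a long nocodazole arrest, where more than half of the cells that fully degrade the cyclin Clb2 can begin with Mad2 still at kinetochores. The probable cause is a weakening arrest as attachments accumulate. That proportion hasn't been established for human cells, so it justifies a check but supplies no correction factor.

I would first run a pilot with the same arrest and washout, filming tagged Mad2 together with cyclin B1 in stacks covering all the chromosomes. I would calibrate the localization threshold on untreated cells in late metaphase, and score each washed cell at the onset of sustained, rapid degradation. This should give the fraction, f, of complete traces that begin without kinetochore Mad2. I would then schedule 3/f sessions, rounded up, which means three if all qualify and six if half do, keeping the Mad2 channel to identify the qualifying cells.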